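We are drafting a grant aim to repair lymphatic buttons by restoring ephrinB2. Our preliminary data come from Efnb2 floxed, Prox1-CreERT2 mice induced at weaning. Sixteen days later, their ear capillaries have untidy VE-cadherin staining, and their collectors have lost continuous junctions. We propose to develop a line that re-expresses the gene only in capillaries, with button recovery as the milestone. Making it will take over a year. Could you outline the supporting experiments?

Before making the line, establish whether capillaries need their own ephrinB2 at all. Your deletion removes it from capillaries and collectors together, so it cannot tell you. Loss from juvenile collectors can disturb buttons in genetically intact capillaries in about two weeks with no further stress. Your rescue could restore expression perfectly and still miss its milestone because the collectors remain broken.

1. Set up a Pdgfb-CreERT2 cohort on your existing schedule. Use a reporter to verify that ear collectors recombine while lymphatic capillaries escape. Blood vessels will be targeted too, but their dermal junctions should stay normal.

2. Trace each sampled capillary from its blind end toward a valved collector, and record that collector's condition. Trust anatomy over LYVE1, which mutant collectors can switch on.

3. Define healthy buttons by length, spacing and orientation in tamoxifen-treated control littermates. Use that range for your recovery milestone as well. Untargeted capillaries in mutants could set the bar too low.

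4. Tally linear, thick or reticular, jagged, and discontinuous collector junctions as fractions per animal, checking that both drivers cause comparable damage.

5. Where buttons deteriorate, confirm the absence of recombination, run a time course to see whether collectors change first, and assess tracer clearance. These checks matter because the existing support is qualitative ear imaging, and reduced flow is only a proposed cause.

6. Test the local requirement with sparse or capillary-restricted deletion, verifying that collectors remain healthy.

If collector deletion reproduces your phenotype, add collector rescue to the aim. A capillary requirement could coexist with it, and step 6 addresses that. If buttons withstand severe collector damage but deteriorate after local deletion, your proposed line has a sound rationale. Keep the aim in juveniles, since adult deletion gives variable collector defects and may behave differently.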